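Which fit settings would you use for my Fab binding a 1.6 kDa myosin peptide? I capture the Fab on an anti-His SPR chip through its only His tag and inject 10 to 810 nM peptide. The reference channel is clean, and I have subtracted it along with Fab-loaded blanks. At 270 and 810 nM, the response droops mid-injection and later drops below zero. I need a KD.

Fit the phases separately. Peptide binding appears to release your much heavier Fab, which peptide-free blanks cannot correct, so global 1:1 fitting would be biased.

Keep association only up to the droop and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives ka. Fit dissociation from injection end to R = A × exp(−kd × t) + offset, letting the offset go negative. Then KD = kd/ka.

This remedy is unvalidated, so vary the windows and omit 810 nM. If estimates shift, switch to biotin capture.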